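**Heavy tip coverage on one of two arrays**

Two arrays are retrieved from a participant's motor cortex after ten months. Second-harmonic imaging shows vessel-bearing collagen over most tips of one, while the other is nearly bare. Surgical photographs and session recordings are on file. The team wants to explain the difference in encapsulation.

The collagen may be native pia pulled out with the device, so coverage alone cannot establish scarring. Trace its vessels, mirror the tip-facing tracing, and overlay it on the implant site photographed before insertion. Matching paths indicate pia, which should stay out of fibrosis scores, although scar may coexist. The test has little validation, so check that offset overlays fit worse. Then review those electrodes' recordings. Large spikes persisting into late sessions support tips in cortex, with pia displaced at removal. Weak signals leave failed penetration possible but unproven.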